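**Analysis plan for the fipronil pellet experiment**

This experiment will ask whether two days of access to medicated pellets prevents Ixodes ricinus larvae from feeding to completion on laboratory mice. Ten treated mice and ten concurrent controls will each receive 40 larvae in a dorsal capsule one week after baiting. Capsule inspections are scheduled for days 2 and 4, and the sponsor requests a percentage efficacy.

The endpoint will be replete larvae recovered from each mouse's own water moat, searched twice daily from infestation until feeding ceases. Efficacy will equal 100 × (C − T) / C, where C and T are control and treated means per mouse. We will recalculate using nymphs after about eight weeks.

Differences between attachment counts will never be reported as efficacy, because overlooked feeders and attached dead larvae make protection appear too high. Since one poorly dosed mouse can produce all survivors, we will report individual yields alongside plasma fipronil sulfone.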